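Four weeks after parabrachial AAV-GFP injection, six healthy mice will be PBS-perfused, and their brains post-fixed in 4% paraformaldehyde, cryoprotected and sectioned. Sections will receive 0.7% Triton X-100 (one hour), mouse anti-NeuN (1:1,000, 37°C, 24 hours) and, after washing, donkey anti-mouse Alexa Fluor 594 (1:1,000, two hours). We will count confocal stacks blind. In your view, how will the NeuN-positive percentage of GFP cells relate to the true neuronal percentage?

Let's start with what could make a non-neuronal GFP cell look red. We are putting an anti-mouse secondary on mouse tissue, so it can bind endogenous IgG as well as our primary. To inflate the count, that IgG would have to resemble nuclear and cell-body NeuN staining in an appreciable share of GFP cells. These mice are healthy, PBS perfusion removes most blood IgG, and the barrier should have resealed four weeks after injection. We might see some signal in vessels or along the needle track, but little that looks like a neuronal nucleus. A section without primary would show us how much.

Now let's ask how we could miss a real neuron. Antibody might fail to reach the middle of a section, leaving GFP cells there falsely negative. But 0.7% Triton followed by 24 hours at 37°C favours penetration, and two hours of secondary is usually adequate for ordinary sections of roughly 30 to 40 micrometres. Fixed GFP tolerates those conditions, and immersion fixation should preserve both markers if the brains go in promptly. We can check that the positive fraction stays steady through the stack.

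We should also remember that NeuN isn't universal. Purkinje cells and a few other populations lack it, and some neurons stain weakly. A substantial undercount would require many of our transduced cells to be of those kinds. Parabrachial neurons generally express NeuN, so we expect only a small loss, provided we count within the nucleus and exclude any spread into the overlying cerebellum.

So we expect the NeuN-positive percentage to track the true neuronal percentage closely, perhaps falling short by a few percentage points as a rough estimate. We should score cells whose nuclei lie within the stack, using individual optical planes, and can then take the result as a fair measure of the neuronal fraction.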